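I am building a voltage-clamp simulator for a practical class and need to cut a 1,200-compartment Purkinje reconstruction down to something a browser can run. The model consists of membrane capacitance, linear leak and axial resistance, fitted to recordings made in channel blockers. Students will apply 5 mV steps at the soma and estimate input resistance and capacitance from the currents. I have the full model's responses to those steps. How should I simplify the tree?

You can merge the branches in the conventional way. Purkinje reductions run into trouble when excitable dendrites end up too near a spiking soma, which can eliminate tonic firing and calls for a long, active connecting compartment. Your model contains only resistances and capacitances, so it has no spike generators or firing modes to lose. Your target is simply the current seen by the pipette.

First, keep the soma and the simulated electrode as they are. Use the same series resistance in both versions, since it strongly shapes the transient.

Second, sort the branches into near, intermediate and far sets. Turn each set into one cylinder whose radius is √(Σrᵢ²) and whose length is Σ(lᵢrᵢ)/Σrᵢ, with rᵢ and lᵢ denoting branch radius and length. Join the three end to end and attach the nearest to the soma.

Third, divide the original dendritic area by the area of these cylinders, and multiply dendritic leak density and specific capacitance by that ratio. Count spine membrane exactly once, either in the original area or through the correction already built into your parameters.

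Fourth, apply the 5 mV step to both versions. The voltage step divided by the steady change in current gives input resistance plus series resistance. Compare that value, the charge under the transient, and the fast and slow parts of its decay.

Fifth, correct any mismatch. Check leak scaling if the steady current is wrong, and capacitance scaling if the charge is wrong. If the decay has the wrong shape, fit the axial resistances or keep a few more cylinders, because a small circuit can reproduce only a few time constants.

Finally, work through the class exercise on both models. If the estimates agree within the precision students can read from the screen, the small model is ready.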